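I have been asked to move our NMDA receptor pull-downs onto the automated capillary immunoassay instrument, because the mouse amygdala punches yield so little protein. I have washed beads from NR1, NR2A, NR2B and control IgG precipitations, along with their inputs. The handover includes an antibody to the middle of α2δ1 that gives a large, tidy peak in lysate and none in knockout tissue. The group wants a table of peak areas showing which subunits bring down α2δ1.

What will a flat trace mean? The instrument still detects protein through an antibody, so it has the same blind spot as a membrane. An internal antibody can see α2δ1 in lysate and with NR2A while missing the pool recovered with NR1 or NR2B, even after denaturation. The knockout tells me that the peak is authentic, but it cannot tell me that every pool produces a peak. I could end up tabulating a false NR2A preference.

My priority is therefore to get two more antibodies, one to the α2 N terminus for scoring and one to δ1 for confirmation. After checking that they work in capillaries, I will proceed as follows.

1. I will reserve some beads, elute the rest under reducing conditions, and give each antibody its own capillary for every eluate, input and IgG control.
2. I will choose separation ranges covering α2, which is 140–150 kDa on gels, and δ1, about 17 kDa without sugars. Apparent sizes may differ here. The detection reagents must avoid overlapping IgG chains.
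3. I will inspect entire traces and log possible α2 fragments near 75 kDa separately.
4. I will enter a positive when N-terminal and δ1 peaks repeatedly exceed IgG, whatever the internal probe shows. A negative requires good bait recovery and nothing from any probe.
5. I will divide unsaturated internal peak area by N-terminal area. If this varies among baits, I will rerun at matched N-terminal signals to exclude a sensitivity difference.

Sugars might explain a mismatch, although that is unproven and the evidence is slim. I can denature the reserved material, digest it with PNGase F beside a mock reaction, and apply both α2 antibodies. Only a restored internal signal would support masking. A smaller apparent size would just show that the protein was glycosylated.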